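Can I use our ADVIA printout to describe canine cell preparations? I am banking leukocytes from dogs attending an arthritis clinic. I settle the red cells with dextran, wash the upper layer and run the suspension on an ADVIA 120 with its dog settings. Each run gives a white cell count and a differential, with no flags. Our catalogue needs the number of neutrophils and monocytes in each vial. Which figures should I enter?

Best answer: Keep the total from the baso channel, which reads nuclei, but discard the differential, flagged or not. Even gentle dextran treatment makes neutrophils release myeloperoxidase. The ADVIA sorts cells by that enzyme, so some weakly stained neutrophils get counted as monocytes.

Get your fractions from a stained cytospin or flow cytometry with canine lineage markers. For each cell type, enter baso count × vial volume × fraction. The evidence comes from one laboratory, so check your dogs by comparing plots before and after isolation. Look for neutrophils moving left in the peroxidase plot while the baso pattern holds.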